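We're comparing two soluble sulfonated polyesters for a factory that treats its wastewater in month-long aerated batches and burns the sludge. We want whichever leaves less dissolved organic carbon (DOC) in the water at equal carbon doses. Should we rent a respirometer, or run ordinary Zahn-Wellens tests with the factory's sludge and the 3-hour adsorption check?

A fall in DOC lumps several fates together, and that causes trouble when the sum is reported as just one of them. With polyesters, fragments probably can bind to sludge well after a clean 3-hour check, making biodegradation look much greater than it is.

That may happen in your vessels, but you are asking about the sum. Carbon that microbes oxidise and carbon that rides to the furnace on sludge are both out of the water. Knowing their shares could not change your choice.

Run the ordinary tests for 28 days, with matched doses and the usual blanks. Pick the polyester with the lower final DOC, and report the result as DOC removal.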